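Dear student,

Seven days into a mouse marrow culture, one kind of progenitor has made its dendritic cells, sentinels of the immune system, while another has made hardly any. The second peaks after two weeks, probably because its route has more stages.

Brain slices from old rats can mislead similarly. Their synapses weaken poorly under slow stimulation four hours after cutting, but almost as well as younger ones by six, for reasons still unsettled. Each laggard is judged by its quicker neighbour's clock.

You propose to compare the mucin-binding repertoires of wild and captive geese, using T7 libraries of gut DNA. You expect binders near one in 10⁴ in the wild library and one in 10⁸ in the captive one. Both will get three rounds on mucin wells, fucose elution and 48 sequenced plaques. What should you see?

A shared deadline favours whichever group can finish sooner. Your captive library resembles the late progenitor or old slice, although its handicap is a longer distance to cover. Expect binders from the wild birds alone, falsely suggesting that captivity eliminates them.

T7 carbohydrate binders may enrich only about 15-fold per round, even with multivalent display and sugar elution. Three rounds suffice from one in 10⁴, but reaching 10% from one in 10⁸ takes six or more. Carry both libraries through eight rounds, archive each, and report early and late pools separately.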